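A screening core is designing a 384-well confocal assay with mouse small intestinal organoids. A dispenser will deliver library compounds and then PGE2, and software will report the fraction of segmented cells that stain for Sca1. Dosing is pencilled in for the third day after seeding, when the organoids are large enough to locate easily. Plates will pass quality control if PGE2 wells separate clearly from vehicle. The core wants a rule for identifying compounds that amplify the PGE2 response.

Dispense the compounds on Day 1. The reason follows from what makes up each well's signal.

At a given culture age, let B be the baseline Sca1+ fraction, p the increase from PGE2, c the increase from the compound, and e any extra increase from combining them. The four kinds of well then read:

- Vehicle = B
- PGE2 = B + p
- Compound = B + c
- Combination = B + p + c + e

Solving gives e = combination − compound − PGE2 + vehicle. An enhancer has e above zero.

The proposed quality check measures p and contains no information about e. In these organoids, p is positive on both Day 1 and Day 3, whereas melatonin's e is positive with Day 1 pretreatment and disappears with Day 3 pretreatment. A late plate can thus pass while missing an enhancer. Using a microscope in place of a cytometer does not change how the cells respond.

Since p is larger early, mixing ages also corrupts the subtraction. An older PGE2 control would leave some ordinary induction counted as e.

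The procedure follows from these two points:

1. On Day 1, dispense candidates, vehicle and a 500 µM melatonin reference.
2. Follow with 500 nM PGE2 or its vehicle, so that every pretreatment has both partners.
3. Fix and image all wells at one age. Score cell fractions, since melatonin reversibly reduces growth and budding.
4. Calculate e, and require a positive value for melatonin before trusting a plate's negatives.

Library compounds need not share melatonin's timing. Retest any that failed only late by splitting one passage between Days 1 and 3, with equal exposures, in three independent cultures. Include all four well types and melatonin plus PGE2 at each age.

If neither age gives enhancement, troubleshoot when early melatonin also fails, and otherwise record a negative for that dose and those ages. Advance the remaining compounds at an age where they enhance.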